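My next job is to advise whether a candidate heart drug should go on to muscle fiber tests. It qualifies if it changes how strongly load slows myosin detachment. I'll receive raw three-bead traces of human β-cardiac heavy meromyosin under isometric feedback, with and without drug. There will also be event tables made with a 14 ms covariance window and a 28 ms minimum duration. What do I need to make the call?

These tables come from covariance alone, with feedback running. In such recordings a short-lived rise can be counted as detachment, even with peak-to-peak scoring. If myosin remained attached, both lifetime and baseline are wrong, which could mimic or hide a drug effect. The evidence is one instrument's incidental observation, with cause and frequency unknown, so I can't assume errors cancel between conditions.

I'll redetect from the raw traces, because the duration filter may already have removed fragments. In each condition, I'll lay motor-bead force from gaps under 28 ms over definite detachments at similar loads, away from zero. I'll close a gap only where force outlasts real relaxation and stays outside the local baseline noise. Filtering and force measurement come after that.

That rule hasn't been validated, and closing true rebindings would stretch lifetimes. I'll therefore fit both versions and record the fraction merged per condition. If ambiguous gaps decide the outcome, I'll request faster feedback. If the drug's effect remains once the force-holding gaps are closed, I'll recommend fiber tests.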